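A ribosome biochemist would naturally assume that a beautiful gradient profile means intact complexes. Yet I read that a loosely bound small RNA can fall off during lysis and centrifugation, and so appear free, while the ribosomes look perfect. Sufficient crosslinking beforehand helps it stay on.

The bacterial complex formate hydrogenlyase is similarly deceptive. Purified without oxygen, in an atmosphere containing hydrogen, it keeps its hydrogenase activity but sheds nearly all of one loose subunit, possibly because hydrogen weakens the contact. In both, the sturdy part looks so good that nobody misses the fragile one.

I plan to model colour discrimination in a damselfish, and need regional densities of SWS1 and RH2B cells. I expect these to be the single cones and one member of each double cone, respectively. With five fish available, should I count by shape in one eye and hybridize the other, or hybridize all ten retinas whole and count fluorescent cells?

The second route also takes its inventory after rough treatment, when weakly held pieces may already be gone. My cones correspond to the RNA and the subunit, and crisp labelling to the reassuring profile. Hybridization can depress counts unevenly, probably by removing photoreceptors, so my model could rest on distorted regional densities.

I can't simply borrow the crosslinking remedy, since these retinas are already fixed. I'll take the first route, getting identity from the label and density from the fixed, unhybridized eye. After confirming both assignments in intact patches throughout the hybridized retina, I'll tally single cones and pairs separately at about 200 systematic random sites in its partner. Singles will give SWS1 density, and pairs, counted once each, will give RH2B density.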